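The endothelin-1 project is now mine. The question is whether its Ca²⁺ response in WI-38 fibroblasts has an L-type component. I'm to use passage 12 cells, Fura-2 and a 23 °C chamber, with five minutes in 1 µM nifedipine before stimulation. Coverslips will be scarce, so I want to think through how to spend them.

My first ones should go on watching the blocker arrive. Nifedipine at this concentration is known to lift the Fura-2 ratio in WI-38 with no stimulus present. Starting acquisition afterwards would leave me unable to separate that action from inhibition.

I need a pair of runs, drug and vehicle, each with two minutes untreated, five minutes treated at my real lamp settings, and endothelin-1 last as a responsiveness check. I'll make the drug fresh and shield it. If vehicle moves the trace, I repair the delivery. If just nifedipine does, I spend no more cells on it, even though I won't know why it happens.

The remainder go to depolarisation, with around 50 mM KCl replacing NaCl mole for mole. It isn't shown to be a better test, but it works without nifedipine. No entry sends me to other routes. Entry sends me to verapamil, tried alone first. I'll call the component L-type only if verapamil is silent and shrinks both the potassium and endothelin-1 responses.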